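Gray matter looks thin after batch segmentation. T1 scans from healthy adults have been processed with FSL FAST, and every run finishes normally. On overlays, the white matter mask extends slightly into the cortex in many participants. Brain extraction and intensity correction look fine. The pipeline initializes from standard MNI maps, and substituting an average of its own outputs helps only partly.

Suspect the starting priors. MNI initialization is enough to skew FAST, and an average of affected outputs inherits some of the skew. Rebuild from segmentations run with no priors. Group participants into five- or ten-year age bands, warp their partial volume maps to each band's template, and average the tissues separately. Register the matching priors to each scan, then rerun with `-A` for the priors, `-a` for the transform, and `-P` to use them beyond initialization. Verify the repair against held-out manual labels, since appearance cannot establish accuracy.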